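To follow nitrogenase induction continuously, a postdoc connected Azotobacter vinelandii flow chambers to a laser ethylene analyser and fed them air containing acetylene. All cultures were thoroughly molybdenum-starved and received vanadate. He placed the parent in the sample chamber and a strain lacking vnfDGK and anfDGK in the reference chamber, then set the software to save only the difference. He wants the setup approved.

Ethylene can arise in both chambers, because the deletion strain accumulates NifDK that plausibly carries the vanadium cofactor. Its output can equal the parent's, so the saved difference could hide induction altogether. Put sterile medium with the same gas supply in the reference chamber, and record each strain separately on a range suited to the parent. Adding ethane detection would not identify the protein, since both strains can give about 0.6% ethane relative to ethylene. Evidence for this behaviour is limited, so check it with a short run and NifDK and VnfK immunoblots.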